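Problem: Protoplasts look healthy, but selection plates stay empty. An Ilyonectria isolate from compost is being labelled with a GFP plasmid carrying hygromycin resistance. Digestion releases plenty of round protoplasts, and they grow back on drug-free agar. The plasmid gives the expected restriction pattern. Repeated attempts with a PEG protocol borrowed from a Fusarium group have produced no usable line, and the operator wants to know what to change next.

The sugar in the STC (sugar, Tris, calcium) buffer and PEG solution can decide whether any transformants appear. In Ilyonectria, mannitol can give tens of times more than sorbitol or sucrose. Healthy regrowth does not clear the buffer, because a sugar that supports regeneration may nearly fail in transformation.

1. Make 100 mL of STC from 20 g mannitol, 0.735 g CaCl₂·2H₂O, 5 mL of 1 M Tris-HCl (pH 8.0) and water. This is near saturation, so warm it to dissolve and watch for crystals.
2. Prepare 40% PEG4000 in that buffer. This pairing is the likeliest fix.
3. Test it within a triplicate grid of mannitol, sorbitol and sucrose, each at 200 g/L, against 20%, 40% and 60% PEG. Changing one factor alone can miss the answer, since either wrong setting can empty the plates.
4. Keep protoplasts, DNA and plating medium constant, and choose by transformant count.

The mechanism is unknown and the evidence covers few isolates, so let the grid decide for yours.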